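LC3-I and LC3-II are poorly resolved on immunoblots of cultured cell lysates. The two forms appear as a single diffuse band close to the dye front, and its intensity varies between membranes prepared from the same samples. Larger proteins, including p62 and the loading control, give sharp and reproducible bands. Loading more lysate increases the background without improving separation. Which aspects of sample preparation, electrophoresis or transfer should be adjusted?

Change the gel first, since LC3 is probably running with the dye front. The variation between membranes suggests additional loss during transfer.

- Use a 15% Tris-glycine gel, or 12% Bis-Tris with MES, and stop before the dye runs off. Fall back on 16% Tricine if the bands still merge.
- Transfer to 0.2 µm PVDF in 20% methanol without SDS, at 100 V for 45 to 60 minutes in a cold tank. A second membrane behind the first reveals blow-through, and drying before blocking improves retention.
- Lyse in SDS sample buffer, heat promptly and load only 10 to 20 µg. Avoid repeated thawing, as LC3-I is labile.

Include cells treated with 100 nM bafilomycin A1 for four hours to identify LC3-II, the lower band at about 14 to 16 kDa.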